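**Choosing an insensitive control organism**

Easy conditions can erase a difference that becomes obvious under load.

A defective DNA repair protein may match the normal version in a purified reaction at ordinary salt. Modestly more salt exposes the defect while sparing normal repair, possibly because the mutant's weakened contacts with its partners no longer hold.

Likewise, *Trichoderma* fungi with improved protein handling can be indistinguishable from their parent as germlings. They stand out after days of induced enzyme production, probably because only heavy secretion taxes that machinery. In both, "no difference" holds only for the condition examined.

Apply this to the following proposal.

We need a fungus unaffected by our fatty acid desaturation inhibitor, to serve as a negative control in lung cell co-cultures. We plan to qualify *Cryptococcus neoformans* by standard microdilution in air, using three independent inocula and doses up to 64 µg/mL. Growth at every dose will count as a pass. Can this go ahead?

The control would be certified in one setting and used in another, and tolerance can disappear when a new demand arrives. Air is the equivalent of low salt or light secretion, while the co-culture incubator supplies CO2.

Such an inhibitor can spare *C. neoformans* in air and inhibit it at 5% CO2. We could therefore certify a susceptible organism, then mistake its inhibition for nonspecific toxicity. The evidence covers few compounds, so measure ours in both atmospheres.

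1. Prepare paired twofold dilutions in RPMI with 165 mM MOPS, pH 7, without serum or Tween 80.
2. Inoculate from one suspension at 1,000 cells/mL, and apply gas-permeable covers.
3. Incubate in air and in 5% CO2, both at 35°C for 72 hours.
4. Confirm stable pH and adequate drug-free growth in each.
5. Record both results, and call the species insensitive only if it grows throughout both series.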